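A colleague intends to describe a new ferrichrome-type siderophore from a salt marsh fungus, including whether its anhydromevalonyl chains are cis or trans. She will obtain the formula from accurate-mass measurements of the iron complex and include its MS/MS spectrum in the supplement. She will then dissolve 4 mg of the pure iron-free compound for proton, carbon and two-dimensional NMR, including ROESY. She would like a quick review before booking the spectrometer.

The plan is sound. Geometry becomes awkward when there is too little compound for NMR and someone tries to read it from fragments of the iron complex, which do not appear to distinguish cis from trans. In that situation, fragmenting the iron-free ligand beside desferrirubin and desferrirhodin can supply a provisional answer.

She has 4 mg of pure material, comfortably above the milligram or so that NMR needs. It is also free of ferric iron, which would broaden the signals. NMR will therefore address the geometry directly, and it is the right evidence for a new structure. Her mass spectra serve to support the formula and help others detect the compound, and the complex is suitable for both purposes.

She should assign the side-chain resonances, use the through-space correlations around each double bond together with the chemical shifts, and account for all three chains. An additional fragmentation comparison would only offer weaker evidence on the same question. She should book the spectrometer and proceed as written.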